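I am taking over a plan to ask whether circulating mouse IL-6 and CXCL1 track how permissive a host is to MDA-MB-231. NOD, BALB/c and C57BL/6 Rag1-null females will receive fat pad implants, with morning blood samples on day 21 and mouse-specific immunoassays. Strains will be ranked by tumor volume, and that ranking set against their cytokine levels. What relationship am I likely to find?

Human cytokines from the graft are what everyone will ask about, but the mouse-specific assays deal with that.

I'm less comfortable with treating permissiveness as a fixed property of a strain and reading it from a single assay location. A trait that arises between an organism and a particular challenge may spread widely in one version of the test and barely at all in another. Without spread, a ranking is mostly noise, and even a good marker will fail to follow it.

My ranking would come from the fat pad, where these strains can grow this line about equally. I therefore expect a weak or unstable relationship, and might wrongly write off both cytokines. In the flank, NOD tends to lead and C57BL/6 to trail, and smaller tumors tend to come with weaker IL-6 and CXCL1 responses. Those are associations from one line, and they don't show that either cytokine drives growth.

Because the site can determine which host differences are visible, I need both. The flank can't define permissiveness by itself either, given that the effect of stromal integrin α11 can be detectable only in mammary tissue. I'll randomize age-matched females within strain to flank or fourth fat pad, giving 2.5 million cells in 100 µL of PBS without Matrigel unless a pilot shows it is needed. I'll check NOD against C57BL/6 in the flank, test the strain-by-site interaction, and then relate cytokines to growth within each site. A flat result will be reported as belonging to the site that produced it.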